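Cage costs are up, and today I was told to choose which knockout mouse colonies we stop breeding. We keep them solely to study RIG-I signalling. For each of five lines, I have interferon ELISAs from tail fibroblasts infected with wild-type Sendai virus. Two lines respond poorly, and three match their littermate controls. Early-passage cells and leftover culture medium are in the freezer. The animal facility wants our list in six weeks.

Closing those three colonies would amount to saying their genes do nothing in this pathway, and these ELISAs cannot support that. Wild-type Sendai exposes the loss of core components well, but a protein with a partial or branch-specific role can be absent without interferon changing. I could discard exactly the mice we want. Nobody knows how often this happens, as the evidence concerns a single adaptor, but frozen cells let me check cheaply.

This week I will measure IL-6 in the leftover medium, looking for an NF-κB defect. The deciding experiment comes after thawing the three lines and their controls. I will compare ordinary Sendai with established strains lacking functional C or V, at equal doses, and include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Besides secreted cytokines, I will collect early and late samples for IκBα mRNA, IRF3 dimers and the non-α4 IFNα transcripts that depend on IRF7.

The two poor responders stay, as does any line with a defect that adding back its gene repairs. Only lines that look normal throughout go on the facility's list.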